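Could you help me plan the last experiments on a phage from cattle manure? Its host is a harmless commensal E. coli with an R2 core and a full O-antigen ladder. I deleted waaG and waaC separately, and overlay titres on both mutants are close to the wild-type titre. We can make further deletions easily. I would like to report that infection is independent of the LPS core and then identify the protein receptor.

Your mutants could give those titres even if wild-type infection strictly required a core sugar. Both deletions remove O-antigen along with part of the core, which can expose a protein and give the phage a new way in. You need to change the core while the cells remain smooth.

1. Delete waaB, which adds a branch galactose in the R2 core, and make a complemented strain. This is the most informative addition.
2. Compare their LPS with wild type on a silver-stained gel. The ladder must stay similar, since thinner coverage could expose proteins too.
3. Make ΔwaaL, which lacks O-antigen but has a complete core.
4. Titre on every strain. Calculate efficiency of plating as mutant titre divided by reference titre, using wild type for smooth mutants and ΔwaaL for truncations.
5. Measure adsorption even where plaquing looks normal. Begin with 0.01 phage per cell for 20 minutes, adjusting from a wild-type time course. Pellet the cells and calculate the adsorbed fraction as 1 − (supernatant titre / cell-free control titre).

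If smooth ΔwaaB resists infection and complementation restores it, the wild-type route needs that galactose, whatever the truncations do. If it stays sensitive, only that sugar is shown to be dispensable. A truncation that binds poorly but plaques normally suggests that the core assists attachment to rough cells without being essential. Resistance of ΔwaaL would indicate an O-antigen requirement and make the truncations uninformative, whereas increased sensitivity would identify O-antigen as a barrier.

Finally, preincubate phage with purified LPS. If it binds the galactose, wild-type and complemented LPS should block adsorption, while ΔwaaB LPS should not. Delete candidate proteins in both smooth and rough backgrounds to see where each matters.

Evidence for this receptor switch is limited to one phage and host, so let these controls decide whether it occurs in yours.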